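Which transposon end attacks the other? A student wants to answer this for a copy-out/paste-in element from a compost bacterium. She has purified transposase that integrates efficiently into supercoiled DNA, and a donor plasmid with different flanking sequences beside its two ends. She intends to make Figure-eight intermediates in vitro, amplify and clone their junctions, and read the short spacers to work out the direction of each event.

**1. Why not start with uncut plasmid, as most people would?** Supercoiling can favor integration yet suppress detectable end joining, leaving her no junctions to read.

**2. What should she do instead?** She should cut the backbone once before adding enzyme, preserving both ends and flanks. Equal supercoiled donor serves as a comparison, since the evidence covers only one transposase.

**3. How does that reveal direction?** Once junctions form, she can match each spacer to a flank. The end beside that flank was attacked, so the opposite end was the attacker.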